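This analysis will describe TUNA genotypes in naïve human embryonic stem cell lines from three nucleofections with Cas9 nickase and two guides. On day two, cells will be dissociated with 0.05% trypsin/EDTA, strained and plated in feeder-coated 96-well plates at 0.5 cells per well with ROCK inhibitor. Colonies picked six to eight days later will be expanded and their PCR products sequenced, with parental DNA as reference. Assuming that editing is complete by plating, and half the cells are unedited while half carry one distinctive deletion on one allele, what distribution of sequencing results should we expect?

Your starting point is that each single founder gives either a parental sequence or a heterozygous deletion, so the question is whether handling disturbs that. Trypsin stresses the cells, but naïve lines tolerate dissociation comparatively well, and ROCK inhibitor supports survival. Neither should favour one genotype unless losing one TUNA copy markedly affects growth.

Mixed founders deserve a calculation, because two separately edited cells could mimic a clone with two deleted alleles. At 0.5 cells per well, about 23% of occupied wells receive more than one cell. If every cell survived and you harvested whole wells, about 44% would read as unedited, 49% would show one deletion and 7% would show two or more different deletions. That overstates the likely mixing. At a rough survival of 30%, only about 7% of growing wells have multiple founders and about 2% contain different deletions. Picking discrete colonies lowers this further. The strainer can pass doublets, and ROCK inhibitor helps them survive, but they would have to be common to alter the picture, which is unlikely after thorough trypsinisation.

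The feeders also contribute mouse DNA, and part of TUNA is highly conserved. However, both primers would have to match the mouse locus, and the expanded human cells should greatly outnumber the feeders. Any surviving mouse product would show characteristic substitutions, which you could distinguish from your deletions.

You should therefore expect roughly half the colonies to match the parental sequence and half to show wild type plus one deletion in about equal proportions, seen in Sanger traces as overlapping peaks from the breakpoint. A few percent may show skewed ratios, and roughly 0–2% may show two deletions. Under your assumptions, those are mixtures and should retain wild-type sequence, so subclone them if needed. No true biallelic clones are expected.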